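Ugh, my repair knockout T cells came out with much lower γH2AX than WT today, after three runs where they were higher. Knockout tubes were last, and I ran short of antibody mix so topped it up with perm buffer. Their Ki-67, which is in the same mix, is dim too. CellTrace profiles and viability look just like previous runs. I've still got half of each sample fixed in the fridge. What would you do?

I'd restain the fixed halves. Topping up almost certainly left the knockout tubes short of antibody: Ki-67 from the same mix dropped too, while CellTrace shows that the cells divided as usual.

Do it today or tomorrow, since phospho staining can fade with storage. Restain both WT and knockout with one fresh master mix, made with 20% extra. Use equal cell numbers, the same volume and your usual perm and incubation conditions, and alternate the genotypes in tube order. If you have enough cells, use only part of each sample and include a control without the γH2AX antibody. Compare genotypes within the restain, because absolute intensities may differ from earlier runs.

If knockout Ki-67 recovers and γH2AX is higher again, use the restain and record why the first stain was excluded. Don't try to rescue today's values by normalising to Ki-67, as the two antibodies won't dilute out equally.

If both stay dim, suspect fixation or permeabilisation of those samples and repeat with fresh cultures. If Ki-67 recovers but γH2AX stays low, keep that result alongside the other three, check the sample labels and genotypes, and run another replicate.

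For future runs, you could mark the genotypes with different CD45 conjugates, wash, and pool them before intracellular staining, so both always see the same antibody concentration.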